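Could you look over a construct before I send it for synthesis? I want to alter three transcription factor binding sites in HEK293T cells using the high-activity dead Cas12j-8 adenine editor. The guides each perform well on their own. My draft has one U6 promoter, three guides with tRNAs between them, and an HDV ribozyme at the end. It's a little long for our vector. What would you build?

Build the shorter version first, with U6, a direct repeat before each spacer, and a terminator. Losing RuvC activity stops Cas12j processing arrays in vitro, but in HEK293T cells plain three-spacer arrays still edit roughly as well as individual guides. The HDV ribozyme appears unnecessary too, so your extras probably just cost space. Because this has had little testing, run the array beside the individual guides and their mixture, with matched editor and total guide DNA. Keep it if it equals the mixture, and revisit processing elements only if it falls behind.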